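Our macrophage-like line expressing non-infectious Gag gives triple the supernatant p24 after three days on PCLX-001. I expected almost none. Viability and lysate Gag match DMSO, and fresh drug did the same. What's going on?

Most likely the drug is blocking budding as you expected, and the extra p24 is soluble Gag. PCLX-001 blocks myristoylation, so new Gag cannot assemble on membranes, but it can apparently still leave the cell, by an unknown route, without changing viability or lysate Gag. ELISA counts both free and particle-associated antigen, so total p24 can rise while particles disappear.

To check, clear the medium at 3,000 g for 10 minutes and keep an aliquot for ELISA. Spin the rest through 20% sucrose at about 120,000 g for one hour at 4°C and blot the input, top layer and pellet alongside DMSO. Expect more Gag on top and little in the pellet. Spiking a treated sample with DMSO supernatant should restore the pellet band. Report total supernatant p24 and pelleted Gag separately.

Treat another aliquot with proteinase K, with and without Triton, since enveloped Gag is digested only with detergent. Measure medium LDH too, and if it is raised, try a lower dose or shorter exposure.

In the less likely event that the extra Gag pellets and is protected, release may really be higher. Macrophages store particles in internal compartments, and the drug could be discharging those made before treatment. Wash after 24 hours, replace the drug and collect daily. An early burst favors stored particles, while a sustained rise suggests altered trafficking or export in vesicles. Treating non-myristoylatable G2A Gag helps here, because a similar rise would show that the effect is independent of Gag's own myristate.

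Before interpreting a real increase, confirm inhibition by alkyne-myristate labeling and see whether IMP-1088 reproduces it. If even the input blot shows no increase, suspect the ELISA and run a dilution series, as kits can detect cleaved p24 much better than full-length Gag.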